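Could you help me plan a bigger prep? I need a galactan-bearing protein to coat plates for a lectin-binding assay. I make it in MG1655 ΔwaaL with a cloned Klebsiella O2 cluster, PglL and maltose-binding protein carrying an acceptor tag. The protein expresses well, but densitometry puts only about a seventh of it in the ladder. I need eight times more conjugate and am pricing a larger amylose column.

Hold off on the column, which would mostly collect bare protein. Your strain's leftover O-antigen genes can depress glycosylation although it makes no O-antigen itself. They are tolerated in some systems, but your low measured conversion justifies removing wbbH through wbbL by Lambda Red. Leave wecA intact. For this glycan and enzyme, a gain of around tenfold in sugar is plausible, though unproven for your carrier. Induce the old and new strains identically with the same plasmids, compare ladder fraction and purified sugar per litre, and size the column for the better producer.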